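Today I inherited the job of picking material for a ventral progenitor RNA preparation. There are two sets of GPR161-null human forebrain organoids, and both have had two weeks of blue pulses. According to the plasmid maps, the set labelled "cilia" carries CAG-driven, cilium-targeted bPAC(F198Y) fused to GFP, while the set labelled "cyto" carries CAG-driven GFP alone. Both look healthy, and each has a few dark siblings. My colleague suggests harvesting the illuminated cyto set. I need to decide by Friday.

Before agreeing, I want to know what the light has been doing in each set. If cyto meant a strongly expressed cytosolic cyclase, two weeks of pulses would make it a poor choice. Prolonged cAMP elevation can suppress the ventralisation of GPR161-null organoids without being targeted to cilia, so I would have had to count that set as treated.

Here, though, the cyto construct is just GFP. There is no added cyclase for the light to activate, and no dark leak either. These organoids should resemble the illuminated parental mutant and remain rich in ventral progenitors. My colleague's suggestion is right, and I can follow our ordinary harvest routine.

First, I will allocate the illuminated cyto organoids to the preparation. I will leave out the illuminated cilia set, which does contain an active cyclase and should have fewer of the cells I want.

Second, I will fix a few cyto organoids today and stain them for NKX2.1 and NKX2.2, as I would before committing any batch. Organoids vary, and the positive fraction will tell me how many to harvest. I will score PAX6 separately, since it need not mirror those markers.

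Third, I will stain neighbouring sections for FOXA2 and GSX2 so that I describe the region correctly. GPR161 loss can give FOXA2-rich, hypothalamus-like tissue even under a telencephalic protocol, so NKX2.1 alone would not justify calling it ganglionic eminence.

Fourth, I will look at the dark cyto siblings in the same staining run, as a routine check that the illumination has not harmed the tissue.

Finally, on Friday I will collect healthy organoids of similar size, keep independent batches separate, extract the RNA and check its integrity. The sample sheet will record them as illuminated GPR161-null organoids expressing GFP. I see no need for an extra cAMP assay or a light titration.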